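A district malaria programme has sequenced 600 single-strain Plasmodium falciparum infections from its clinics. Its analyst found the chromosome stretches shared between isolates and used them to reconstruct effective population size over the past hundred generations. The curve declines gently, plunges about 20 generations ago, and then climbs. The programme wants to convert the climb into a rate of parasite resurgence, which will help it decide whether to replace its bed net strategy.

A resurgence rate would be measured from the bottom of the dip, so first ask whether that bottom is real.

Two genomes with a common ancestor g generations ago are separated by 2g meioses. Each adds about one crossover per 100 cM, so their identity-by-descent (IBD) segments average 50/g cM. IBDNe fits a whole history to these lengths together. Immediate relatives, whose common ancestor lived less than 1.5 generations ago, contribute very long segments that can distort the fit near generation 20, even when called accurately.

It is tempting to blame segments of 50/20 = 2.5 cM and raise the cutoff to 4 cM. That keeps the relatives' long segments while widening intervals or biasing older estimates downward. The test must instead target ancestry.

1. Call segments with hmmIBD at a minimum of about 2 cM.
2. Simulate a smooth decline with your sample size, recombination rate and marker density, saving the genealogies.
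3. Remove true segments younger than 1.5 generations, and called segments overlapping them in the same pair. Run IBDNe on true and called sets, before and after removal. Expect a much shallower dip in both if relatives contribute.
4. Clinic segments have no known ages, so calculate each pair's total IBD length divided by genome map length. Prune isolates at several thresholds reaching the sibling range of 0.25 to 0.5, which clone removal misses, and refit.
5. Calibrate this unvalidated proxy in the simulations, because excessive pruning inflates recent estimates and could itself resemble resurgence.

Relatives are a partial explanation, and results differ among laboratories, so use step 3 to check that it applies here. Give the programme the broad decline, flagging the dip as a possible artifact. Even if it survives pruning, do not report resurgence or recommend changing nets without independent evidence, such as prevalence surveys.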